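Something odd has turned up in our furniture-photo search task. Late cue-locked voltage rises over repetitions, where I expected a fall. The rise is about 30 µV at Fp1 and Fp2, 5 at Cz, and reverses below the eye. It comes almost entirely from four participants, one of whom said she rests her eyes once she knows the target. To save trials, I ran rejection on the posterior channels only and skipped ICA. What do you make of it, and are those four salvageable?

That is almost certainly blinking or eyelid closure. Both make the forehead positive and the site below the eye negative, and 5 µV at Cz is about the spread you'd expect from 30 µV at Fp1 and Fp2. Your participant has probably explained the rise: as the target becomes familiar, people close their eyes more after the cue. Posterior channels barely register this, so your rejection let it through.

The four may well be salvageable, depending on whether they saw the cues. Compute vertical EOG as above minus below the eye and scroll through their continuous data. Blinks last roughly 200 to 400 ms and usually correct well. Longer closures produce sustained shifts, often with increased posterior alpha, and should be rejected because correction can't undo the change in visual input and brain state.

Fit ICA on a copy high-pass filtered at 1 Hz, apply the weights to your 0.1 Hz data, and remove the clearly ocular components, usually one to three. Use the uncorrected EOG to discard trials with long closures or with the eyes shut during the cue, then run rejection on all channels, starting around 100 µV peak to peak in a moving 200 ms window. Do this for everyone. If ICA separates poorly, try EOG regression, or simply reject blinks if you have trials to spare.

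You'll know it worked if the late minus early difference no longer peaks at the forehead or reverses below the eye. Set a minimum trial count beforehand, perhaps 30 per repetition bin, and merge adjacent repetitions if necessary, since later ones will lose most. Exclude anyone who falls short, and report results with and without the four. Plotting the other participants now will give you a quick preview of whether the expected fall is there.

Next time, give people an explicit blink break of a second or two after each response, and ask them to keep looking even when they know the target.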